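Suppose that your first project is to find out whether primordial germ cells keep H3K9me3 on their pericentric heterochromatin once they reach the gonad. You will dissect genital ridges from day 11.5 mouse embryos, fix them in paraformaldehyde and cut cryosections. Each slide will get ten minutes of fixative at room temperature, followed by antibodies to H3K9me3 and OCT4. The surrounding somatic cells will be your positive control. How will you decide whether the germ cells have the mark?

Most of you would trust that control. You would see bright somatic foci beside nearly blank germ cells and announce erasure. But the mark is still there, at a reduced level, and routine preparation makes it seem to vanish. The same happens to H4K20me3. Good somatic staining cannot vouch for a negative germ cell.

So fix your ridges for three hours in ice-cold 4% paraformaldehyde, and cut neighbouring sections. Wash off the embedding medium. Give one section your ten minutes, and post-fix the other on the slide for 30 minutes at 37 °C. Use both the longer time and the warmth. Stain and image the pair identically. If foci appear only after the longer treatment, their absence was an artefact.

Next, make nuclear spreads from fresh tissue, because extra fixation does not rescue every target. Compare mean intensity in the DAPI-dense regions of germ and somatic nuclei. If either preparation reveals the mark, write that it is present, and add that it is reduced if your measurements show that.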